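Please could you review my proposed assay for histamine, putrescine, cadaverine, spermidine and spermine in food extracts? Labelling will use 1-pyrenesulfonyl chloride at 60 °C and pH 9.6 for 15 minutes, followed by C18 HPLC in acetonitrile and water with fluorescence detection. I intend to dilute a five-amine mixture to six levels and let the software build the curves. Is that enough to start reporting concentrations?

Software normally assigns one peak to each amine, which here leaves two real histamine peaks unassigned. Your other four amines give one each, but fully labelled histamine gives three, far apart.

Run the amines individually before mixing them. Include a reagent blank and two histamine concentrations, and find every peak that scales with histamine but is absent from the blank. Check for the doubly labelled ion, [M+H]+ at m/z 640–641. Get the last peak clear of cadaverine, aiming for resolution of at least 1.5.

Have the software total the three areas in standards and extracts. That yields linear calibration, although any gain over a single peak has yet to be demonstrated. Verify linearity, repeatability and similar peak shares in spiked extracts. For fish, use standard addition because the matrix changes the slope.

What makes histamine behave this way? Most probably its imidazole ring tautomerises, giving isomers of equal mass and different retention.

Start with three summed windows for histamine and one window for each other amine.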